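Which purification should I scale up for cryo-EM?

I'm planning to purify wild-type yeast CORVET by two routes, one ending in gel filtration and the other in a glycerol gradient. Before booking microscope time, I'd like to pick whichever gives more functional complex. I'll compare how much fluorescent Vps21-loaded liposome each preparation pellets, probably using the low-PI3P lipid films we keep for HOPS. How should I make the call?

Best answer: Start by making new films with 10 mol% PI3P in the full dilinoleoyl background. CORVET needs both, and on your HOPS films two good preparations could each give baseline pelleting. You might then choose on noise, or abandon both routes.

Alongside the PI3P, you want these mol% amounts: 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol, 1 fluorescent PE, and the dilinoleoyl forms of PC (37.6), PE (18), PS (4.4) and PA (2). Don't just spike whatever is in the freezer, because palmitoyl-oleoyl mixtures and simple PC/PE still fail with high PI3P.

Test both preparations in matched buffer on one batch of 100 nm liposomes, carrying one prenylated, GTP-loaded Vps21 per 1,000 lipids. Use 100 nM complex and 0.17 mM lipid for 10 minutes at 27 °C. Include replicates, a buffer-only control and a Vps21-free control for each preparation.

If both fail, look at the lipids, Rab loading and complex integrity. Otherwise, scale up the route with stronger tethering above both controls, and break a tie on purity and yield.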